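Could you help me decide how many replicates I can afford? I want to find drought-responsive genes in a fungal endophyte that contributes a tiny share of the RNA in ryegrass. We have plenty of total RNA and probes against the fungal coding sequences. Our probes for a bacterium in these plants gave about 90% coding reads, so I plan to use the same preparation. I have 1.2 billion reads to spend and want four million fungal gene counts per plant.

Select poly(A) RNA before capture, because that largely determines your replication. Eukaryotic capture from total RNA can retain abundant multimapping rRNA despite clean bacterial results. Budget for 20-30% of fungal reads being countable, at the low end for yours, versus about half after selection.

Reads needed equal desired counts / (target-mapped fraction × coding fraction). Provisionally, total RNA needs 4 million / (0.25 × 0.20), or 80 million, while selection needs 4 million / (0.5 × 0.45), or 18 million. That buys 15 versus about 65 plants before duplicates. Labs report mixed results, so measure both fractions in your least colonized plant first.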